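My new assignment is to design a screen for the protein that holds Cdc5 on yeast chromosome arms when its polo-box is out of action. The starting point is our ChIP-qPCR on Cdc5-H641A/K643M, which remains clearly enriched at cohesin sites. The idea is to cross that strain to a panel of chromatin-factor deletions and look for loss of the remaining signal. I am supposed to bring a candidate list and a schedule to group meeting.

Before choosing candidates, I need to know that there is a missing protein to find. The whole screen assumes that H641A/K643M stops docking. It only takes away the two residues that grip the phosphate, and although that is devastating for peptide binding in vitro, something like 50–70% of cohesin-site occupancy normally remains in cells. I could spend months collecting deletions that merely weaken an already impaired polo-box interaction.

So the first item on my schedule is an allele that disrupts the cleft where the peptide lies. W517F/V518A/L530A is my first choice, with W517F/H641A/K643M as a second. Either should take recruitment close to background.

The former won't keep cells growing, so I'll put the tagged allele under its own promoter in a strain whose wild-type CDC5 can be turned off. Cultures will be held in G1, given about 30 minutes of repression, and then released into G2/M arrest without lifting it. Tagged wild type, the pincer strain and an untagged strain get identical treatment. My expected numbers have a narrow basis, and I want that comparison in our hands.

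I'll assay several arm cohesin sites and skip centromeres, where Cdc5 is relatively scarce. What counts at each is (mutant − untagged)/(wild type − untagged), all as ChIP/input.

I'll also blot for equal Cdc5 abundance. That cannot exclude poor folding, so I want independent evidence from Scc1. I'll substitute alanine for serines 183, 194, 195, 219 and 220 in one construct, confirm its chromosome binding, and measure wild-type Cdc5 there. Mutating only the Cdk consensus sites would leave recruitment intact and mislead us again.

If the cleft and Scc1 mutants both clear the arms, I'll recommend dropping the screen. If substantial signal survives, I'll screen in the cleft background. Subtelomeres do keep Cdc5 in the triple cleft mutant, so they may be the better place to look for another route.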